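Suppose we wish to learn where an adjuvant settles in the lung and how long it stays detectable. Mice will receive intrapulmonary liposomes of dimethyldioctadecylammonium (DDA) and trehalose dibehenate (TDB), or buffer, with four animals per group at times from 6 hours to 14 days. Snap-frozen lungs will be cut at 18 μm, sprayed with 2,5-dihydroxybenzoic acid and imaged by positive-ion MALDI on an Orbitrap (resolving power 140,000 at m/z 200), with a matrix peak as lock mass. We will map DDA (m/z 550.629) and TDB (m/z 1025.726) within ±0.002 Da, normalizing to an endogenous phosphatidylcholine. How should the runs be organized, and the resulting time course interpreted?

Image treated and time-matched buffer sections together, with identical spraying and time points randomized across runs. Treating each mouse as one replicate, read the normalized maps as each lipid's location and relative abundance, and the last time above buffer background as its duration of detectability.

Could native lipids or matrix mimic lingering adjuvant? They would have to fall within roughly 2–4 ppm, and hydrogen-rich DDA lies well clear of ordinary lipids and matrix clusters of that nominal mass. Background in either window would also appear in buffer lungs, so treatment-specific signal can be assigned to adjuvant. Permanently charged DDA ionizes more readily, so it may remain detectable longer than TDB without clearing more slowly.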